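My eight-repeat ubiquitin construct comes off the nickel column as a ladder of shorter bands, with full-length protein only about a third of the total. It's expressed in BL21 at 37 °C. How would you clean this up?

My best bet is that the nickel column is collecting truncated chains along with the full-length protein, especially if your His tag is N-terminal. I'd put a Strep-tag II on the opposite end, express cooler, and run nickel followed by Strep-Tactin, so that only chains with both ends survive. First, though, check the plasmid, because repeats lost by recombination leave both tags intact.

Miniprep the expression culture, cut out the insert and run it beside your original stock. Expect about 1.8 kb, with deletions in steps of roughly 230 bp. Also run an anti-His blot of cells boiled directly in sample buffer beside the lysate and eluate. Shorter inserts mean recombination, an intact insert with a ladder already in the cells means incomplete translation or cleavage in vivo, and a ladder that grows during the prep means proteolysis after lysis.

For truncation in the cells, induce at an OD600 of about 0.6 with 0.2 mM IPTG and grow overnight at 18 °C. If the gene uses human codons, try Rosetta cells.

For recombination, keep a verified plasmid in Stbl3 or NEB Stable at 30 °C and express from fresh transformants of BLR(DE3), which lacks recA. If deletions persist, have the gene synthesized with different codons in each repeat.

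For cleavage after lysis, work quickly on ice with EDTA-free protease inhibitors. If the repeats are joined directly and neat single-ubiquitin steps persist, changing each terminal glycine to valine blocks deubiquitinase-type cleavage.

To rescue the current batch, elute from nickel with a shallow 20 to 300 mM imidazole gradient, then run Superdex 200 and pool only the leading side of the roughly 70 kDa species. That removes the short fragments, although seven and eight repeats will overlap. If this is for AFM pulling by nonspecific pickup, that is usually clean enough, since shorter chains just give fewer peaks.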